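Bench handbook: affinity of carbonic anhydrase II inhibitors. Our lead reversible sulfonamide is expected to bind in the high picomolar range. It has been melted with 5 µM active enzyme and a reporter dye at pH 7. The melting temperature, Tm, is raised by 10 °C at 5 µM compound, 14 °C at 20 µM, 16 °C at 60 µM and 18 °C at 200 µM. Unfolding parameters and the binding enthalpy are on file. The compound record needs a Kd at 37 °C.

Such data arise when binding equilibrates during heating, so extra free ligand keeps stabilizing saturated protein.

1. Inspect the doses above one equivalent. Very tight binders sometimes flatten there, possibly through slow dissociation, and then need a fit anchored at the first saturated point. Here Tm climbs through forty equivalents, so that remedy is unnecessary.
2. Fit every dose with the usual ligand-depletion model, because the whole curve carries affinity information.
3. Convert Kd to 37 °C with the binding enthalpy, since affinity depends on temperature, and record it.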